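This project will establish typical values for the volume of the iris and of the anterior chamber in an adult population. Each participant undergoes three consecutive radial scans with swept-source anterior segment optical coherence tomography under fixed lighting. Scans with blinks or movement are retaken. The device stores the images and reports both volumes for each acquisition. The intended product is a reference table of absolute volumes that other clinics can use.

Boundary review will precede all summary statistics. Averaging the three readings would reduce noise but preserve a shared bias, since automatic segmentation habitually stops short of the shadowed iris root and the indistinct pupil edge. We expect up to about a tenth of the iris to be missing, against a chamber excess near 1%.

Readers will give most attention to taking the root out to the ciliary body junction on each slice. They will also restore the pupil edge and posterior pigment epithelium, reposition the angle recess at its apex, and redraw the front of the lens where necessary.

After a colleague approves the tracings, each half-slice area A will be multiplied by its centroid's distance r from the scan axis. With N evenly spaced full-width slices, volume is approximately (π/N) Σ(A × r) across all 2N halves. A reduced iris volume, or a chamber change beyond a few percent, will trigger another review.

The reference table will use the edited volumes. Because the error is poorly established across devices and populations, any participant whose images are lost will receive a labeled estimate based on our own mean edited-minus-automatic difference.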